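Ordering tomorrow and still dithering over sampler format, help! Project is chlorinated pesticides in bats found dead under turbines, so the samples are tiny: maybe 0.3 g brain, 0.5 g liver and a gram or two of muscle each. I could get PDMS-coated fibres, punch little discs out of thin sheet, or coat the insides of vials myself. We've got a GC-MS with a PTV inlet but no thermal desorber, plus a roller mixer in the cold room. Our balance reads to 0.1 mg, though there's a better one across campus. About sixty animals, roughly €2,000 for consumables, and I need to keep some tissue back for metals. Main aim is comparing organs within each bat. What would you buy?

Buy thin PDMS sheet, about 0.2 mm, and a 6 mm punch. Discs of roughly 6 mg are cheap, suit solvent extraction and can be moved through tiny samples. Using one sheet lets you compare organs at equilibrium. Fibres hold too little for easy solvent work, and coated vials suit larger samples.

Spend the rest on labelled standards, solvents, PTV liners and small glass vials with inserts. Weigh clean, dry discs across campus before and after exposure, ideally to 1 µg, with blanks to check noise. Absorbed lipid inflates results, and uptake can differ between organs regardless of fat content, so measure it for bats. Divide each concentration by (1 + Kf), where f is that disc's fractional weight gain and K the lipid/PDMS partition coefficient (roughly 23 if unknown). This matters mainly for small contrasts between organs.

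Take the metals portion first, using ceramic tools. One disc in about 0.2 g brain, 0.3 g liver or 1 g muscle should keep depletion to around 5% or less, but check against lipid content. Preclean discs in ethyl acetate and expose them in the cold room, moving them eight to ten times daily, because such small amounts of paste barely mix on a roller. Wipe, rinse briefly with water, dry and reweigh, then extract twice with 0.5 mL ethyl acetate, concentrate to about 30 µL and inject 10 to 20 µL.

Pilot on spare carcasses at 3, 7 and 14 days before committing the sixty, and record decomposition state. Add some 0.1 mm sheet to the order, as agreement between thicknesses confirms equilibrium. Sensitivity is the main risk, so if even DDE is marginal, switch to solvent extraction with lipid normalisation.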